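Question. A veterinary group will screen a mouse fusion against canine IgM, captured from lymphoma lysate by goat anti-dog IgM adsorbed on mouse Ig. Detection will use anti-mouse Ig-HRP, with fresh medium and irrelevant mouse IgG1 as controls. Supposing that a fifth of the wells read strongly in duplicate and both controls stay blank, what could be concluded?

Model answer. Some samples will resemble the captured target in a way that neither control does. Anything sufficiently like the target may be captured in its own right, reproducibly, and controls lacking that likeness cannot expose it.

Here mouse IgM resembles dog IgM, so one fifth could greatly overstate the frequency of binders. The wells can only be called candidates.

In the human assay, adsorbed anti-IgM can still retain mouse IgM, probably through common μ epitopes, and a high reading may prove nothing beyond IgM secretion. Check the canine serum for the same fault with irrelevant mouse IgM, omitting lysate. Rescreen with protein G-HRP to leave IgM undetected, switching to an F(ab')2 coat so that protein G cannot bind goat Fc. Lysate-dependent wells positive with both detectors are IgG candidates. Isotype the others, and test any IgMs on directly coated canine IgM.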